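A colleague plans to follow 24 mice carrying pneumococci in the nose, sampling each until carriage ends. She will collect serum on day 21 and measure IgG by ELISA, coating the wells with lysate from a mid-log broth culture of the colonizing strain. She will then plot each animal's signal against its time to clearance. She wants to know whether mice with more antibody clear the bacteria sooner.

The plan needs a second coating. Sera from colonized mice generally bind mid-log broth lysate weakly and bind the same amount of biofilm lysate protein more strongly, provided the coating strain forms good biofilms. A row of low readings on her plot could therefore understate substantial responses.

She should check her strain by crystal violet staining and include a strong former such as TIGR4 if it shows little biofilm. Dilute a culture 1:100 into Todd-Hewitt broth with yeast extract in a 100 mm polystyrene dish, and incubate for 24 hours at 37°C in 5% CO₂. Wash the attached layer twice, collect it in 1 mL PBS and pellet it. Harvest a separate broth culture at an optical density of 0.3–0.5. Lyse both identically with detergent, measure protein, and coat separate wells at 2 µg/mL in PBS overnight at 4°C. Test every serum on both at 1:1,000.

Stronger binding does not by itself show that the antibodies protect. She should plot clearance time against each readout and present both relationships.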